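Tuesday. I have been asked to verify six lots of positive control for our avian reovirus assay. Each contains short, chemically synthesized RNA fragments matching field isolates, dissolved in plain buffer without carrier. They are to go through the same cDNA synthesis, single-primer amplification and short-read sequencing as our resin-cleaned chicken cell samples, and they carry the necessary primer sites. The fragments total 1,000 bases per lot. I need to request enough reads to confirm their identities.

With cultured field isolates, I would deplete chicken rRNA before reverse transcription, because it survives resin cleanup and can consume most of the run. These lots are synthetic RNA in buffer, though. They have never contained cells, so depletion has nothing to remove. I will prepare them as requested and use the ordinary coverage calculation. Assuming 80 usable bases, 80% passing and 90% on target, 200× takes 200 × 1,000 / (80 × 0.8 × 0.9), or about 3,500 reads. I will request 10,000 per lot and check each fragment's coverage.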